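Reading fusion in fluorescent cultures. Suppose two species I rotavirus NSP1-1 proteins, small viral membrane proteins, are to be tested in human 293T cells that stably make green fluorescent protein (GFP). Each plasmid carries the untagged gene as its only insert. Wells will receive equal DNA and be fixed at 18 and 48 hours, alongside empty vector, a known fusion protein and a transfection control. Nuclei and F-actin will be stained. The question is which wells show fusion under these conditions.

These cultures can be scored in the ordinary way. Green cells call for caution when the color comes from an internal ribosome entry site (IRES), an element that lets GFP be translated separately from the test gene's own transcript. In 293T cells, two species I NSP1-1 proteins give no detectable fusion from such constructs at about 48 hours, although they fuse weakly at 18 hours when expressed alone. Whether the construct or the later scoring is responsible remains unsettled.

Here the GFP belongs to the cell line. Each gene is expressed alone, without a tag, and both times are already covered. Neither explanation for the missed fusion applies, so the design needs no additional construct.

Confirm that the transfection control worked and that the known fusion protein produced syncytia, which are fused cells with several nuclei. Then look for nuclei sharing one actin outline in each test well, using empty vector as the background. Record fusion as seen or not seen for each protein at each time, and proceed with the plates as planned.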